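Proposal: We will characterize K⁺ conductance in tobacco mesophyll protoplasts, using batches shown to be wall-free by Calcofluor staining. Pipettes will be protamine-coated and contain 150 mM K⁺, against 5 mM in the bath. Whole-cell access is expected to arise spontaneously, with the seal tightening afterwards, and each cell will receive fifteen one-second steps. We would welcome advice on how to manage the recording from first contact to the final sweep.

Review: Leftover cell wall is the familiar obstacle to patching protoplasts, but the staining deals with it. What remains unspecified is the condition in which an incompletely sealed cell will spend nearly all its time. The steps total fifteen seconds, whereas settling and pauses take many minutes. Such gaps tend to be filled with a standard setting, whose safety was learned on preparations that may behave differently.

Here the standard would be −60 to −80 mV, near the K⁺ equilibrium potential. In Arabidopsis leaf protoplasts that likewise open before forming a gigaseal, that hold often produces a mounting inward current that ends in cell loss. At 0 mV their current usually subsides and steadies within ten minutes, despite open K⁺ channels. The observation is unexplained and comes from one laboratory, so for tobacco it is only a suspicion. If it carries over, the authors could lose cell after cell and wrongly blame their isolation procedure.

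I suggest starting with a 0 mV command, set before contact because break-in will come unannounced. In pilot cells from the same batches, alternate this with −70 mV and compare drift and survival. If tobacco behaves like Arabidopsis, the current should settle at zero and often run away at the negative hold. Judge input resistance and access from small steps, as a bad seal also looks quiet near zero. Unless the pilot shows negative holding to be safe, let cells settle at 0 mV and return them there for 20–30 seconds after each sweep.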